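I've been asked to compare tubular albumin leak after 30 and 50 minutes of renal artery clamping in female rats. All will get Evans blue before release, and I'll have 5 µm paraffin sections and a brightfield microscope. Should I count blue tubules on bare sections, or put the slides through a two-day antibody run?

Counting is tempting, but it means trusting an empty-looking patch of a thin, processed slice to be truly empty. Colour can fail under those conditions while the protein stays put. Maybe the baths strip it, or maybe there's too little thickness to see.

Here that patch is the tubule. Even a dark blue rat kidney can show dye only in its vessels once sectioned. I could score both clamp times near zero and decide that the extra twenty minutes made no difference.

So I'll do the antibody run, since blue on these slides tells me where blood returned and can't be trusted for leak. I'll start anti-albumin at 1:1000 overnight at 4 °C, with peroxidase quenched and no-primary controls on injured tissue. Then I'll count tubules with brown lumens or diffuse brown cytoplasm by zone, and check that the scores agree with each kidney's gross blueness.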